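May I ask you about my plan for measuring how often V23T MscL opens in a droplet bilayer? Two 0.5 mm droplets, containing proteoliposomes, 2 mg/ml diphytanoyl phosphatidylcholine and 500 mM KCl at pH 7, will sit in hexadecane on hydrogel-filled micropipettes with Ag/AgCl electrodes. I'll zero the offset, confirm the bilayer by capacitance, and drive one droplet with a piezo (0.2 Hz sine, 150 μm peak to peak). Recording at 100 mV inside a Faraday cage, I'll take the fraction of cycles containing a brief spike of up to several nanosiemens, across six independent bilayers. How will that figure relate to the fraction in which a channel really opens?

My first question is whether moving the droplet could make spikes without a channel. Oscillation changes the bilayer area, producing a current equal to the voltage times the rate of change of capacitance. If I take a rough swing of a few hundred picofarads over a couple of seconds, I get around 10–20 pA at 100 mV, varying smoothly with the drive. An opening of 1–3 nS gives an abrupt 100–300 pA. To imitate that, capacitance would have to change at 1–3 nF per second in a sudden burst, which is unlikely with a slow sine wave.

Transient lipid pores are a fairer worry, since they would also favour moments of high tension. To distort the figure, they would have to occur in a sizeable share of cycles relative to real openings. But diphytanoyl phosphatidylcholine makes very tight bilayers, 100 mV is normally well tolerated, and the droplet monolayers can supply lipid as the area changes. I would expect serious failure to appear as erratic leakage or coalescence, while repeated clean spikes that reseal and stay within MscL's conductance range should be mostly channel events. Protein-free droplets under the same drive would confirm that background.

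Could I miss real openings instead? In 500 mM KCl, even MscL substates give tens of picoamps or more, which should stand out from the slow baseline in a shielded recording. With kilohertz bandwidth I would lose only the briefest flickers, and a cycle is miscounted only if all its openings are missed.

I therefore expect your figure to track the true fraction of cycles with at least one opening closely, perhaps slightly underestimating it. The spikes should cluster near maximum compression and include partial openings. The figure describes each bilayer under this stimulus, so it will vary with the number of channels incorporated.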